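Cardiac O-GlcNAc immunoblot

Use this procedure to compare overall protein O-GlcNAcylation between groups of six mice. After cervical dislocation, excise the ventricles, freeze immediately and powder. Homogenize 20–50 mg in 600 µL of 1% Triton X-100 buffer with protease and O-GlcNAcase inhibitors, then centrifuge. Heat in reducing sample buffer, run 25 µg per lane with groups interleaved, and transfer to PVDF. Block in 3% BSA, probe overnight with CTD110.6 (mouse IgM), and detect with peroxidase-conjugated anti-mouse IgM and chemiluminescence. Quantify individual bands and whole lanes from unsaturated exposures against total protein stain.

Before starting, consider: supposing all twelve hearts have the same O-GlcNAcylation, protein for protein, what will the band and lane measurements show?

Equal O-GlcNAcylation should give equal normalized signals, provided that the secondary antibody detects only CTD110.6. However, these hearts are not perfused, so the lysates contain the animals' own IgM. Could there be enough to see? Plasma holds a few tenths of a milligram per millilitre, and residual blood would deliver roughly a few nanograms per lane, which chemiluminescence readily detects. After reduction, its heavy chain runs at about 75 kDa and binds the secondary directly. The amount depends on trapped blood and each mouse's IgM level, and total protein normalization corrects for neither.

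Run a matching secondary-only blot and exclude the regions that light up from both band and lane measurements. For future harvests, perfuse with cold saline before freezing.

As written, the true O-GlcNAc bands will agree within technical scatter, but expect a band near 75 kDa that varies between hearts. It will affect whole-lane totals in proportion to its strength, and could create a false group difference if the groups differ in blood content or circulating IgM.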